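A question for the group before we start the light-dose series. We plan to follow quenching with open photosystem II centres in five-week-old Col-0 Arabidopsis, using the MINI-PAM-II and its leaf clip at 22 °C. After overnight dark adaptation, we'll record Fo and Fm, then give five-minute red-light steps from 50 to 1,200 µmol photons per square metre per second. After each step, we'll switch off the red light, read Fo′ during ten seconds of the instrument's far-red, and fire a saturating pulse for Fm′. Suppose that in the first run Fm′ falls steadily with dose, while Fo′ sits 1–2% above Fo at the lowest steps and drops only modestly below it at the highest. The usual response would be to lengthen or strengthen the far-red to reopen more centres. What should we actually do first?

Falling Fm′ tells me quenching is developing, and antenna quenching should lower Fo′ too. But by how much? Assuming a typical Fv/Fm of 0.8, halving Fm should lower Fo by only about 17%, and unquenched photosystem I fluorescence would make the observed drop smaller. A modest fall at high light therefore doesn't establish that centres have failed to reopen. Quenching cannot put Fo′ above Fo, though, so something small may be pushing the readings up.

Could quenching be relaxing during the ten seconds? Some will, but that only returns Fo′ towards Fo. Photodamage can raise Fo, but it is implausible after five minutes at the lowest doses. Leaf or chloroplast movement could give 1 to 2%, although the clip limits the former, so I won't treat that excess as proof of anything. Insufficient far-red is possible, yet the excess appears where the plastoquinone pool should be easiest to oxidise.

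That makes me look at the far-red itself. What am I assuming when I compare a reading under far-red with one taken in darkness? The signal is proportional to both the leaf's fluorescence yield and the strength of the measuring pulses. I can call it a change in yield only if those pulses stay constant, and here they must do so to better than 1%. An error that hardly matters for Fm′ could swallow the whole decline in Fo′ at a low step.

That identifies an untested assumption, but I can't reason my way to whether it fails, or in which direction. The little experimental evidence there is on this model indicates that switching on its own far-red source can make the measuring beam slightly brighter. Fo′ then reads high even if the leaf hasn't changed, and longer exposure won't cure it.

I would first replace the leaf with a stable fluorescent foil, keep our experimental settings, and record several ten-second periods with far-red off and on. The foil has no centres to open or close, so a reproducible step belongs to the instrument. After checking that a non-fluorescent blank shows no step, I'd divide our far-red readings by the foil's on-to-off ratio. Only if an excess survives that calibration would I start adjusting the far-red.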